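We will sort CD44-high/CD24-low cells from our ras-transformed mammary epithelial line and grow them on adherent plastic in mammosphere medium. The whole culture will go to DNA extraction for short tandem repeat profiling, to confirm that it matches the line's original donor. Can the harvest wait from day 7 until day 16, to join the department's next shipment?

Review: A longer gap between sorting and measurement gives a purified population more time to change. That misleads whenever the readout depends on the cells still being in their sorted state.

Yours depends only on ancestry. Daughters that change phenotype still carry the donor's repeat profile, so even a thoroughly mixed flask gives the same answer.

The flask may well become mixed. Attached in mammosphere medium, these cells can yield CD44-low/CD24-high progeny within two weeks, and sorted non-stem cells can die, whereas supplemented medium with 10% serum can maintain both for about a month. Labs differ on this, so anyone comparing phenotypes should check it. For authentication, keep your medium and harvest on day 16.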